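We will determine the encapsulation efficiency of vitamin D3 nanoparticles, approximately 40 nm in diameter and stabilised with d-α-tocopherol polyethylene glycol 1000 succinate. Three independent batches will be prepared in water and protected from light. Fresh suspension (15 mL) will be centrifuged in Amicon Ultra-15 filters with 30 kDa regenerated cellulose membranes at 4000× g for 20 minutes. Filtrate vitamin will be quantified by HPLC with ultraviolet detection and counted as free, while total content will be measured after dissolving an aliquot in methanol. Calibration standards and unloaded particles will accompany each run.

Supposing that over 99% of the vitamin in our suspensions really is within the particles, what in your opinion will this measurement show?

Let's draw the sizes first. A 30 kDa membrane has pores a few nanometres across, and our particles are about 40 nm. Even micelles of the stabiliser, at roughly 10–15 nm, should be retained.

Could spinning break the particles or squeeze them through? To pull the result below 99%, we would need up to about 1% of the vitamin to cross. At 4000× g the force on an individual particle is tiny, and flow through these pores is slow. The particles will concentrate and may aggregate, but that leaves them above the membrane. Even if some were disrupted, vitamin D3 is so insoluble in water that it would stay with the surfactant or other hydrophobic material. Appreciable leakage is therefore unlikely with an intact filter.

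We can also ask about the opposite error. Free vitamin could adsorb to the device or form retained crystals, and so be counted as encapsulated. That would matter for a poor formulation, but we have stipulated that less than 1% lies outside the particles. Losing all of it would raise our answer by less than one percentage point.

We should therefore see little or no vitamin in the filtrate, essentially all of it in the methanol-treated aliquot, and a calculated encapsulation efficiency above 99%, correctly reflecting these suspensions. If the filtrate peak is too small to quantify, we report a lower bound based on the quantification limit, which needs to be below 1% of the total concentration.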